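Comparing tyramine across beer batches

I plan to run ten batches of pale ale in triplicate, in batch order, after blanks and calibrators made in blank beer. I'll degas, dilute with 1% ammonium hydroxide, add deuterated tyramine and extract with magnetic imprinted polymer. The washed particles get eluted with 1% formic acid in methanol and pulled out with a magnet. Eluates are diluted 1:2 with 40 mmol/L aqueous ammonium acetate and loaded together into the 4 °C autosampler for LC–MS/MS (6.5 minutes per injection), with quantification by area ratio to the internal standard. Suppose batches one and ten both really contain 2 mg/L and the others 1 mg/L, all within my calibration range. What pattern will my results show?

Batches one and ten will both read about 2 mg/L, and batches two to nine about 1 mg/L, with ordinary replicate scatter and no meaningful trend across the run.

Running in batch order does mean that batch ten waits longest, so could it lose enough tyramine to read low? Thirty injections at 6.5 minutes take 195 minutes, or roughly four to five hours with blanks and calibrators. Tyramine is stable on that timescale in a cold, mildly acidic methanol and buffer mixture. Extraction and acidic methanol leave little chance of enzyme or microbial activity, and the polymer has been removed, so it cannot rebind the analyte.

Each vial also contains deuterated tyramine. Any slight degradation, adsorption or evaporation would affect both forms almost equally and leave their area ratio unchanged, as would a drift in instrument sensitivity. Your first and last batches will therefore agree, each at about twice the concentration of the eight between them.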